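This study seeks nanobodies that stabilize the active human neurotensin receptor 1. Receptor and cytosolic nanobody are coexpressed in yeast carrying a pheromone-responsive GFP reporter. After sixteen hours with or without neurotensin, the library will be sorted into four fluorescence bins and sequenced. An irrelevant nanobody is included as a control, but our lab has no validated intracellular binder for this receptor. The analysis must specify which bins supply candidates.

Both extreme bins will supply candidates, analyzed separately. Selecting only dim cells could discard the best binders because, below saturation, output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor. Pocket binders can inhibit, but they can also raise output twofold to more than tenfold, apparently by chaperoning poorly trafficked receptor. Bright candidates must show roughly doubled or greater background-subtracted stimulated output, with unchanged basal output, after retransformation. Because evidence for chaperoning is limited and correlative, we will measure surface receptor in these clones.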